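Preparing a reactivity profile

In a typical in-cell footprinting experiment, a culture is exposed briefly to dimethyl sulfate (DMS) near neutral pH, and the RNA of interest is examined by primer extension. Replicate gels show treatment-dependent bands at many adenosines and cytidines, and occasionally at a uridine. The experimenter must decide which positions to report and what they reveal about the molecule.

Bands form where methylated bases halt reverse transcription. Cells convert some uridines to pseudouridine, which still sequences as U but seems to react more readily with DMS. Deleting U bands can thus hide modifications, while crediting them to folding can overstate the structural evidence.

Report reproducible U stops as possible pseudouridines, excluding them only from folding restraints. Because support is limited and laboratories disagree, verify each one. Treat a separate, unprobed sample with the carbodiimide CMCT, then alkali, and look for stops absent without CMCT. Positive sites are probably pseudouridines, whereas negative sites may reflect local environment.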